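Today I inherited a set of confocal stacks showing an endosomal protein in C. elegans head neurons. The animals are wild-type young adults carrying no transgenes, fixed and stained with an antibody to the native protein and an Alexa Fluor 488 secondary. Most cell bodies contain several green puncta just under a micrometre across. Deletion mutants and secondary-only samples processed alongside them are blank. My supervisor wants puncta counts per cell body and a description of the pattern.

Green dots in these cells make me ask what is producing the light. With an mNeonGreen fusion I would be cautious, because that protein can form largely immobile foci by itself in worm neuronal cell bodies, even from a single copy. Reducing expression or moving the tag would not clear it, and I would want a tag-only strain and a monomeric EYFP version.

These worms express no fluorescent protein, though. The signal comes from a dye applied after fixation, and the endosomal protein is untagged and at its natural level. There is no tag that could have clustered in the living neuron, so those extra strains would answer nothing. The relevant controls for staining are already here, and the blank deletion mutants and secondary-only samples support its specificity.

I will go ahead with the ordinary analysis. I will outline the cell bodies, subtract background, apply one threshold to all unsaturated stacks and count puncta in three dimensions. Then I will summarise the counts by animal and report that the native protein has a punctate distribution.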